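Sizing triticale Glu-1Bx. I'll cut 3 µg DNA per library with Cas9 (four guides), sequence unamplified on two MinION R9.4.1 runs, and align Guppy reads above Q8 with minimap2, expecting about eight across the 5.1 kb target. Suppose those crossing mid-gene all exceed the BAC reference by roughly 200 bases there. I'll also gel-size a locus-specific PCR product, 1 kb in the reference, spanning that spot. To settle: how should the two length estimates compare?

My first worry is whether eight noisy reads could invent an insertion. R9.4.1 errors are mostly substitutions and indels of a few bases, with a tendency towards deletions. To mislead me, they would have to add about 200 bases in the same region of every independent molecule, which is very unlikely. The DNA is unamplified, so the reads cannot share an early PCR error either.

Could the alignment do it? The middle of Glu-1Bx encodes a long repetitive domain, so minimap2 may shift or split an insertion. But reads anchored in unique sequence on both sides still measure the distance between those anchors, and those flanks should also distinguish Bx from related glutenin genes. Meanwhile, repeat number commonly varies among glutenin alleles, so a real difference from the BAC is quite plausible.

I also wonder about the PCR slipping across the repeats. That could give a faint ladder or shorter products, but at this modest length, with locus-specific primers flanking the variable stretch, I expect the full-length product to dominate.

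So the two estimates should agree. I expect a main band at about 1.2 kb, against the 1 kb predicted from the reference, matching the nanopore excess to within roughly a few tens of bases. A 1.5% agarose gel with a 100 bp ladder will resolve that easily. I would read it as a real insertion of about 200 bp relative to the BAC allele, probably extra repeat units, making the target about 5.3 kb.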